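Copper granules a millimetre across leave supposedly copper-sensitive pesticides largely intact in solvent. I'd have predicted heavy losses, but the warning about this sulfur cleanup comes from fine powder, whose greater surface is probably to blame.

I've also been reading about vessel-tracing software. Taught on chick membranes and eye photographs, it can find a whole network inside one broad skin vessel, possibly because the width and texture are unfamiliar. In both, the prediction describes the old material better than the new.

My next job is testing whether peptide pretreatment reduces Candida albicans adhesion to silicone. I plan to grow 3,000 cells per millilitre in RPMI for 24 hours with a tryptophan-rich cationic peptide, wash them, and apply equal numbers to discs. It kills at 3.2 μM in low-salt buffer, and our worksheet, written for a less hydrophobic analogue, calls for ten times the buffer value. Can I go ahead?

I'd be reusing a number after changing a property it may depend on, which tends to credit the newcomer with its predecessor's behaviour. The worksheet's peptide is my copper powder, or my training photographs. Assuming the same loss of activity probably makes 32 μM far too much. I could recover too few cells, or read injured cells' failure to stick as a specific effect.

Only peptide data can give me the size, and those are scant. A tryptophan-rich analogue can inhibit dilute cultures at its buffer killing concentration while a less hydrophobic one takes roughly thirty times its own, probably owing partly to salt sensitivity. So this peptide gets its own pilot: twofold dilutions, 0.4 to 100 μM, in my pretreatment conditions. I'll use a quarter to a half of the concentration giving 90% metabolic inhibition, possibly just 0.8 to 1.6 μM, and verify reduced but substantial growth and mostly intact membranes before loading any discs.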